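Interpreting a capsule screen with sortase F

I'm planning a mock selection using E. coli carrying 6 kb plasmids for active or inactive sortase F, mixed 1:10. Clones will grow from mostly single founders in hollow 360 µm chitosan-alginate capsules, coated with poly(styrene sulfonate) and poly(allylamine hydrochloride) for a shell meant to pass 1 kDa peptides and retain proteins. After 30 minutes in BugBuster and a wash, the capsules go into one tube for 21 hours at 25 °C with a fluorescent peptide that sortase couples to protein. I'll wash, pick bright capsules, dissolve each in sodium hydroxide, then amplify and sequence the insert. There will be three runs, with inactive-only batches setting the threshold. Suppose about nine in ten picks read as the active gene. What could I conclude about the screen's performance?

Your mixed tube differs from the inactive-only batches in having active neighbours, so any exchange between capsules would not cancel through the threshold. Plasmid is one candidate, but 6 kb is about 4 MDa, far too large for a shell that retains proteins. DNA from broken capsules would be diluted and washed, and would have to rival a whole colony's plasmid to change a read. Since most of that DNA would be inactive, transfer would lower your hit rate and could hardly create it.

Leaked sortase could likewise brighten inactive neighbours, but it would be greatly diluted and face a second shell. Nine correct picks in ten already shows that neither exchange dominates.

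You could conclude that the screen keeps genotype linked to activity and enriches well, from about 9% active to about 90%. That is roughly tenfold in frequency, against a ceiling of elevenfold, or 90-fold in odds. The remaining picks could reflect occasional double founders or large inactive colonies with high background. This measures the purity of your picks for active versus inactive enzyme. It does not tell you how many active clones you missed, or how well you could rank variants with modest differences in activity.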